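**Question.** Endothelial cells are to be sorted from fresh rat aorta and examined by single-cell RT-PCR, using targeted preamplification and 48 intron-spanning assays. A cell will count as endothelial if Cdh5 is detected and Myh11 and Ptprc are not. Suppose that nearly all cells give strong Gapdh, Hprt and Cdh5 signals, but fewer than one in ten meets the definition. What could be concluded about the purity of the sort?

**Model answer.** Degraded RNA is the obvious worry, but strong housekeeping signals argue against it.

More important is that the definition makes a yes-or-no decision before other evidence of identity is examined. Such a rule concentrates its mistakes in whichever real cases depart from the expected type. In metabolite mass spectrometry, for example, a default intensity filter can keep compounds' main ions while deleting the weaker, equally real companions needed to work out their masses.

Here the vulnerable cases are endothelial cells with a trace of Myh11, which preamplification reveals and the definition equates with full smooth muscle expression. Purity would be underestimated. In mouse aorta, on slender evidence, every endothelial cell can carry such a trace, and whether it is transcribed or carried over is unknown. In rat this is only a suspicion, but it means that the result cannot establish a poor sort.

To decide, count the losses due to each marker, then compare the candidates' Myh11 with that of smooth muscle from the same rat aortas. Signals at muscle strength suggest contaminants or doublets. A much weaker signal throughout calls for a quantitative cutoff, starting midway between the two median Ct values if a clear gap lies there. Retain Cdh5-positive cells on the weak side, and check for endothelial Gpr116 and Eltd1. Check also that Lgr6 and Mrgprf are low or absent, having verified that they mark the rat muscle cells. Only then calculate purity.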